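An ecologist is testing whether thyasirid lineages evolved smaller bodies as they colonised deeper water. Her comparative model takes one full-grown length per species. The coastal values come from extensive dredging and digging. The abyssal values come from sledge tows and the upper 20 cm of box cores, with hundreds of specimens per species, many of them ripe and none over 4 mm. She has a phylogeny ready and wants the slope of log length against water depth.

Most people would regress the recorded maxima directly. But log recorded length equals log full-grown length minus a sampling shortfall, so the fitted slope equals the true slope minus the shortfall's slope. Her abyssal gear could consistently miss buried, rare or patchy large animals, mimicking dwarfism. Neither abundance nor ripeness excludes this, since growth can outlast maturation.

She should first check abyssal maxima against deep-digging, sediment-rich trawls, matching shells by prodissoconch or DNA. Evidence is too thin for a correction factor, so unchecked lengths remain lower bounds and the slope remains provisional.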